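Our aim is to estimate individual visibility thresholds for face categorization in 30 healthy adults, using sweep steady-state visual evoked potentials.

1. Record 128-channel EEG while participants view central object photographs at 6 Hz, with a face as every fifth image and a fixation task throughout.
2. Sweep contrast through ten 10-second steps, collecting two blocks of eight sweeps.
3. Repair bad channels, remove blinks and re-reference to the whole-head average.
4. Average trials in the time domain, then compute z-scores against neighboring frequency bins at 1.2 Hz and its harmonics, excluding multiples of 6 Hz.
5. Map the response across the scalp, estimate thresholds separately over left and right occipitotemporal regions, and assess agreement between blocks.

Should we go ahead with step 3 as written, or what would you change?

An average reference works best when electrodes sample the head densely and widely, and 128 channels should do that well enough here. I expect the face response to be concentrated over occipitotemporal sites, so the mean across the whole cap should subtract little of it. Some opposite-polarity activity will appear elsewhere on the map, but that is an ordinary property of referenced voltages.

I wonder next about the separate left and right thresholds, because a threshold depends on where signal emerges from noise, and the reference affects both. Would another choice be safer? The mastoids lie close to the regions of interest and could subtract the very response being measured. A single vertex reference would pass its own noise to every channel. A surface Laplacian would sharpen the map but could amplify channel noise at the faint contrasts that matter most. None looks better for this purpose. A faulty electrode could contaminate the average, but the outline already repairs bad channels before re-referencing.

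Blinks deserve a thought because they carry power around 1.2 Hz and its lower harmonics. Cutting out stretches and joining the remainder would disturb phase, but I read blink removal in its usual sense of subtracting the ocular component, which preserves timing. That component is mainly frontal, so I expect little loss of posterior signal. Residual blinks are unlikely to lock consistently to every fifth image while people attend to a fixation task, particularly when the faces are barely visible. Time-domain averaging should shrink them, and the neighboring bins account for the broadband noise left over.

Could the cleaning itself shift the threshold along the sweep? The reference is the same linear operation at every contrast, so I see no way for it to create an onset at a particular step. Each ten-second step also holds exactly twelve face cycles, and nothing in this preprocessing moves the response out of its frequency bin. Eight sweeps may give noisy estimates in weak responders, but the comparison between blocks is already there to show that.

I am confident that step 3 suits this design, and I would go ahead with it as written.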